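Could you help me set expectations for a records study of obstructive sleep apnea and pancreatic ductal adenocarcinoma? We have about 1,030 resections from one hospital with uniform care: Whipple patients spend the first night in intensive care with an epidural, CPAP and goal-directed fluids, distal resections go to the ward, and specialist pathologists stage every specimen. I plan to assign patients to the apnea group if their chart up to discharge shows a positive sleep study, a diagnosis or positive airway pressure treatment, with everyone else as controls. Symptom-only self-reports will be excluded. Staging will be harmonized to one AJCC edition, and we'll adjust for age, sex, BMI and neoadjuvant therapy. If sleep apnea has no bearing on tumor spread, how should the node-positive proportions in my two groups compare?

Let's trace how someone enters the apnea group. One route is a chart diagnosis without a sleep study, and some of those will be wrong. But to create an association, the errors would have to track nodal status. We have little reason to expect that, and unrelated errors would leave equal proportions equal.

Now let's follow a Whipple patient who has never had apnea. She spends her first night in intensive care on CPAP, as the pathway specifies. We read her chart up to discharge, find positive airway pressure treatment and assign her to the apnea group. The same happens to essentially every Whipple patient. Distal patients go to the ward, so they generally qualify only if they really have apnea. Since Whipples usually make up roughly three-quarters of these resections, we get a huge apnea group of mostly head tumors, and controls who almost all have body or tail tumors.

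Does that matter for nodes? Resected head cancers are generally node-positive more often, with different lymphatic drainage and often more nodes retrieved. As rough figures, we might see 70–75% against 55–65%. Harmonizing stage and adjusting for age, sex, BMI and neoadjuvant therapy will not remove that difference. Adding operation type cannot rescue the Whipple comparison either, because we have virtually no Whipple controls.

As written, then, we should expect a higher node-positive proportion in the apnea group, plausibly by around ten points, even if apnea does nothing. We should define apnea only from evidence predating surgery, such as a sleep study, a diagnosis or home airway pressure treatment, and disregard postoperative CPAP. Then we can tabulate apnea against operation to confirm the fix and adjust for tumor site. With that definition, the adjusted proportions should be similar within sampling error.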